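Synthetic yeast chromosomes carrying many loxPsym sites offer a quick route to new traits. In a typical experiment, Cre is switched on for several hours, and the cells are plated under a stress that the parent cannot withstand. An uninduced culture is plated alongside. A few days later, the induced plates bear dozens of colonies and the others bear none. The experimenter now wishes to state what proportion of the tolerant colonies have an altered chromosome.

Answering “nearly all” can overstate the proportion two- to fourfold, although that range is a rough guide with little evidence behind it. Induction itself changes the population: many recombining cells die or slow down, leaving those that escaped overrepresented. An uninduced plate cannot measure this background.

The proportion must come from genotypes. Test randomly chosen colonies with primers flanking loxPsym sites, and call the fraction showing changes p. Sequence some of the remainder, examining coverage and split reads, and call the fraction of these that are rearranged q. Report p + (1 − p)q with the underlying counts and uncertainty.

To enrich for rearrangements, demand an inherited mark of Cre activity on the stress plate itself. A suitable cassette has one promoter and start codon, followed by opposed wild-type loxP sites enclosing convergent URA3 and LEU2 genes that lack start codons. Cre flips it from Ura+ to Leu+. Set the induction time from switching and survival curves, and use leucine-free plates with just enough stress to block the parent. Expect fewer colonies, strongly enriched for rearrangements, and genotype these too.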